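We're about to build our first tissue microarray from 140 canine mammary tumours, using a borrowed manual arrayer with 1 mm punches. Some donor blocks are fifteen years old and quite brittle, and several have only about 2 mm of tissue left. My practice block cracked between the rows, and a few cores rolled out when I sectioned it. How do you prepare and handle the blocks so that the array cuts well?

Cracking and lost cores usually mean the wax was too cold, the cores too close, or the block not annealed enough.

1. Cast bubble-free recipient blocks 5 to 10 mm deep in a polymer-containing paraffin, and face them flat.
2. Leave at least 1 mm between core edges and a 3 mm border. Duplicate cores would fit in four or five blocks of 60 to 70, with controls and an asymmetric marker.
3. Mark targets on a fresh H&E. Warm donors and recipient to about 35 °C, then punch slowly. Re-embed very brittle donors in fresh wax first.
4. Group thin donors in their own block so they run out together, or stack two cores from the same tumour per hole.
5. Leave cores slightly proud, then press them level with a warm glass slide.
6. Anneal face down on a slide at 37 to 40 °C overnight, then cool. Two or three further cycles of an hour warm and an hour cool help them bond.
7. Chill briefly on wet ice, trim minimally and cut at 4 µm with a new blade. Float at about 40 °C onto charged slides.

If cores still roll, anneal again a few degrees warmer, watching closely, or use tape transfer. Try the whole process on spare old tissue first, and cut all the sections you need in one sitting.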